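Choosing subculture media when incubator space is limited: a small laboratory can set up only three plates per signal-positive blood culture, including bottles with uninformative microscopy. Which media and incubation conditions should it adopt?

The best general set is chocolate agar, sheep blood agar and anaerobic blood agar, all incubated at 35 to 37°C. When microscopy is uninformative, all three plates should be nonselective, because recovery matters more than early differentiation.

- Incubate chocolate agar in 5% CO2 to recover Haemophilus, Neisseria and other fastidious organisms, including Abiotrophia and Granulicatella.
- Incubate 5% sheep blood agar in 5% CO2 to grow most routine pathogens and show hemolysis and mixtures. A candle jar will do if there is no CO2 incubator.
- Incubate Brucella blood agar with hemin and vitamin K1 anaerobically, preferably prereduced and with an oxygen indicator. Sealed pouches take less space than jars.

Streak one or two drops of mixed broth per plate. Read the CO2 plates daily for 72 hours and the anaerobic plate first at 48 hours. Hold smear-negative cultures for five days, and return those bottles promptly to the instrument according to its instructions. Yeasts can escape both the Gram and a follow-up Wayson stain, so check small white colonies from these bottles with a wet mount before assuming they are staphylococci.

Substitute only when there is a reason. For Gram-negative rods in an aerobic bottle, MacConkey agar in air can replace the anaerobic plate and helps reveal mixtures. For yeasts, use chromogenic Candida agar in that slot, although most Candida grow well on blood agar. For curved rods, use a microaerobic blood plate at 37°C, since 42°C can miss Campylobacter fetus. Keep the anaerobic plate for every anaerobic bottle.

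If space becomes tighter, blood and chocolate biplates free a slot, at the cost of less room to isolate colonies.

When a bottle has a convincing growth curve but sterile plates, try an acridine orange smear, repeat the subculture with a microaerobic plate and refer the broth for 16S or fungal PCR if necessary. Subculture in a biosafety cabinet. If slow-growing, tiny Gram-negative coccobacilli appear, seal the plates and consult the reference laboratory before attempting identification, as they could be Brucella or Francisella.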